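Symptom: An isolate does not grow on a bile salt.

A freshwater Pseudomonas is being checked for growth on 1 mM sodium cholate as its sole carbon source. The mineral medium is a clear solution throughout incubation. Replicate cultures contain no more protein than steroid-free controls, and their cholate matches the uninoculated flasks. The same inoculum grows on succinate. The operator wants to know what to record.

Record the negative. Poor delivery can hide growth on sparingly soluble steroids, as happens with some actinobacteria on cholesterol or testosterone. Such pairs need testing without carrier, with methyl-β-cyclodextrin and with tyloxapol. Here, however, the substrate is a water-soluble salt that is already fully dissolved, and no carrier requirement is known for it. Additional carrier flasks are unnecessary. The succinate culture confirms a viable inoculum, so enter "growth on cholate as sole carbon source not detected," along with the medium, concentration and incubation time.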